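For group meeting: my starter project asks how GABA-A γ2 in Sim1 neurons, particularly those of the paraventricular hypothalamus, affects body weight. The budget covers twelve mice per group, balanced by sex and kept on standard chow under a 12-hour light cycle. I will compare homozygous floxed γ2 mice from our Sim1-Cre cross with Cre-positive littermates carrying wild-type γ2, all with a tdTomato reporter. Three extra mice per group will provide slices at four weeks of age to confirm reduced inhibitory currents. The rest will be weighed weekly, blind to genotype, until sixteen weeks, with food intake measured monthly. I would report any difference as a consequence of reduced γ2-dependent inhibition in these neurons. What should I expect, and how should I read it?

If we weaken inhibition onto paraventricular neurons that suppress feeding, we would expect leaner mice that eat less. We should hold that direction loosely, since the deletion begins in development and leaves time for compensation. Twelve mice per group will reliably reveal only a difference of roughly 1.2 within-sex standard deviations, and monthly intake measurements could miss a small but cumulative deficit.

Could Cre or tdTomato change weight themselves? Possibly, but both groups carry them, so they are unlikely to explain a difference. Sim1-Cre also acts in the supraoptic nucleus and parts of the amygdala, which we can accommodate by making our claim about Sim1-lineage cells without assigning it to the paraventricular nucleus. Losing γ2 disturbs postsynaptic receptor clustering too, but that is part of the inhibition we mean to remove.

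The floxed allele is harder to dismiss, because only one group has it, and has it in every cell. Its loxP sites, any retained selection cassette or linked DNA from the founder strain could affect the animal without Cre. Even a mild reduction of γ2 throughout the brain might alter anxiety, activity and feeding. Our slices would show smaller currents in the targeted neurons either way, so they cannot exclude this. Many floxed alleles are harmless, but nothing stated tells us that ours is. Fortunately, the cross should already produce Cre-negative animals of both γ2 genotypes.

We should run the comparison as planned, keeping Cre-negative homozygous floxed and wild-type littermates in spare places in the same cages and weighing them blind alongside the rest. If the weight difference appears only with Cre, allowing for sex and litter, we can reasonably attribute it to lifelong loss of γ2-dependent inhibition in Sim1 cells. If it appears without Cre too, or those animals are too few to tell, that attribution stays provisional.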